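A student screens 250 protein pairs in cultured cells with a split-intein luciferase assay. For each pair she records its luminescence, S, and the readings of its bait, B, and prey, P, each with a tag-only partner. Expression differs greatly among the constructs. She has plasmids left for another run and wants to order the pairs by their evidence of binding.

**Why might S/(B × P) mislead her?**
Background can grow much more slowly than B × P. Division then penalizes abundant proteins and flatters scarce ones, hardly improving on raw luminescence.

**What should she measure?**
Alongside her candidates, she needs dozens of presumed non-interacting pairs spanning their B × P range. To these negatives alone she fits log S = α + β·log(B × P).

**How should she order the candidates?**
She sorts by log S − α − β·log(B × P), largest first. This is each pair's height above its expected background.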